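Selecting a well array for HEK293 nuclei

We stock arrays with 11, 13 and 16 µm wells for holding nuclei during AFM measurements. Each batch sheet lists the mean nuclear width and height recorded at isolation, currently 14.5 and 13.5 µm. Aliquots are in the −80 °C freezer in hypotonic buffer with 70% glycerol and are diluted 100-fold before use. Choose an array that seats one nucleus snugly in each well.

1. Dilute an aliquot as usual and measure width and height on 20 or more attached nuclei. The batch sheet can mislead, because storage shrinkage can outlast glycerol removal.
2. Until then, allow for losing about a quarter of the listed width and a third of the height, giving roughly 11 by 9 µm. This estimate is not widely tested, so your measurements overrule it.
3. Add clearance to the thawed size. That provisionally favours the 13 µm array, since nuclei could shift around in 16 µm wells.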